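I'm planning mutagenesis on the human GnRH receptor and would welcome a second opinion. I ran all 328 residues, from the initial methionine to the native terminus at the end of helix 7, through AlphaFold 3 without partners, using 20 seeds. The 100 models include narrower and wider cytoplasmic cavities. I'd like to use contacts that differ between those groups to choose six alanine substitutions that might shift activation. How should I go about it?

You can work from the models you have. With many receptors I would first request a run truncated after helix 8, because AlphaFold 3 can place a disordered C-terminal tail in the effector cavity and bias it toward opening. Your receptor ends at helix 7 and has no such tail. Shortening it would only damage the core.

Group the models by the Cα distance between generic positions 3.50 and 6.36, and compare them with experimental inactive and active structures of this receptor or its relatives. List contacts that recur in one group and are mostly absent from the other, keeping those in confidently modeled helices. Choose about three side chains from each group's contacts, avoiding glycines, prolines, native alanines, and disulfide cysteines.

Measure basal and GnRH-stimulated inositol phosphate accumulation alongside surface expression, so that poor trafficking is not mistaken for altered activation. The wider models may reflect the predictor's training, and the group sizes are not equilibrium populations. Your mutants will test whether the contacts matter.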